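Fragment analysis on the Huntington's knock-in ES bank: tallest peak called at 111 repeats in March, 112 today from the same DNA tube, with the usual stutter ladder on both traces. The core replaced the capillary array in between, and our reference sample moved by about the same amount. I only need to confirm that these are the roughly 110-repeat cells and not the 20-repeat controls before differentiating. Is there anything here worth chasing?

No, there's nothing to chase. The DNA came from the same tube, and your reference moved by the same amount after the array change, so this is a small sizing shift in the instrument. The stutter ladder is normal for a CAG tract this long.

The 20-repeat controls would run about 270 bp shorter, so these are clearly your roughly 110-repeat cells. Note the array change with today's result and go ahead with the differentiation.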